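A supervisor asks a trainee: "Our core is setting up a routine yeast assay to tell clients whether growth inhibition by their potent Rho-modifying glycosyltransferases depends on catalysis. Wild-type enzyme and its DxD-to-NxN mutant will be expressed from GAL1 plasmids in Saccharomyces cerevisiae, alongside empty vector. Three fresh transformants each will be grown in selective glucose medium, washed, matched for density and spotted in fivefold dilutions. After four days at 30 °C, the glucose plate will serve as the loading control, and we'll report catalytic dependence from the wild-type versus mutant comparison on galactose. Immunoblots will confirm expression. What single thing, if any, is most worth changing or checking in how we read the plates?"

Let's start with what is already covered. Three fresh transformants guard against an odd clone and limit the time for suppressors to accumulate. Empty vector shows the cost of growing on galactose, and the immunoblots should catch a mutant that looks harmless simply because it is absent.

Now we need to ask what each plate can tell us. Glucose works as a loading control when repressed GAL1 makes too little protein to matter. Galactose distinguishes wild type from mutant when the mutation lowers activity below the level that impairs growth. Both conditions are easily met for a modestly toxic protein. Here, though, we have potent enzymes, each molecule of which can modify many copies of an essential GTPase such as Rho1 or Cdc42.

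Changing DxD to NxN weakens metal and sugar-nucleotide binding, but it need not abolish turnover. Suppose, for illustration, that it cuts activity a thousandfold. GAL1 induction raises expression by roughly that order, so the induced mutant could still modify enough Rho to stop growth. We would see two blank rows on galactose and report that inhibition is independent of catalysis, although both were caused by it. A good immunoblot would only make that mistake more persuasive.

At the other end, the trace of wild-type enzyme made on glucose might already slow growth while the mutant grows normally. If we call that plate a loading control, we may dismiss the informative difference as uneven spotting, or adjust it away. Since we matched densities, a deficit repeated across three transformants, especially smaller colonies, would deserve a biological reading.

So the main risk is a false verdict of catalysis independence from a saturated galactose plate. We should read glucose as a low-expression test in its own right, comparing both constructs with empty vector. Mutant rescue on either plate supports catalytic dependence, while equal inhibition on galactose with no difference on glucose should be reported as inconclusive.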